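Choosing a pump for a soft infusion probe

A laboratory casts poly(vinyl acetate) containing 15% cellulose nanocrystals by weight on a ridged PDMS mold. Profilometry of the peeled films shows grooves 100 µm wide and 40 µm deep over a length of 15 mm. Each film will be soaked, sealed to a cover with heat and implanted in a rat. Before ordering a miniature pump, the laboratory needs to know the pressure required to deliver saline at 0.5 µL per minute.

The calculation needs the height of the sealed channel. Simply cast grooves keep only a quarter to a half of their depth through soaking and bonding, so these will end up around 10–20 µm deep. Halving this height raises predicted resistance about sevenfold.

Stabilize the shape before choosing a pump. Leave the dried film on its mold and heat-press both between PTFE sheets at 90 °C for one hour, using the lowest pressure that lets test pieces survive bonding. Cool and demold. Press the cover on its flat slab, soak both layers overnight in deionized water at 20 °C, and bond at 50 °C for 15 minutes.

Also narrow the channel to about 50 µm. Wet material is so soft that even a pressed 100 µm channel can stick shut after implantation. Animal evidence is limited, so verify flow in your implants.

Section bonded samples to measure height h and width w. Then calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L and flow rate Q. Treat the answer as rough wherever the section is deformed.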